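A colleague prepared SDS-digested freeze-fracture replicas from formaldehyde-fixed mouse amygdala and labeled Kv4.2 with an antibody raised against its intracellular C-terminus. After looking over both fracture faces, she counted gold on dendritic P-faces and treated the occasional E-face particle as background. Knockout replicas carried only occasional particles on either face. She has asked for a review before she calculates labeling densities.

Her analysis is sound. The labeled side becomes a concern with K57/1, which was raised against an extracellular Kv4.2 loop yet marks the P-face in fixed rodent brain, so that following its immunogen leads to counting the wrong face. Her antibody targets the cytoplasmic tail, for which P-face labeling is the normal expectation. Her observations agree with that prediction, and the knockout supports specificity. She should go ahead, dividing P-face counts by the sampled membrane area and subtracting the knockout P-face density as background.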